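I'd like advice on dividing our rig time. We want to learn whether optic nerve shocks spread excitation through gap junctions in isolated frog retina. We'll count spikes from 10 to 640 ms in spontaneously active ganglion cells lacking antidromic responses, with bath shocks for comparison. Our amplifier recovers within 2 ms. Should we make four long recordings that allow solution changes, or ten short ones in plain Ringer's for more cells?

The shock artefact would be most people's concern, but yours ends well before counting starts.

What matters more is that one massed stimulus can have several consequences. It might make cells temporarily easier to fire while also engaging their connections, and a larger sample cannot separate those explanations. Either could raise firing without an antidromic spike, and either would vanish with the electrode in the bath. Ten short recordings could give you a precise overestimate of coupling.

Choose the long ones. In salamander, early excitation persists under a gap-junction blocker that removes later suppression, so it may partly reflect intrinsic excitability. For frog, that is a suspicion to check. Hold cells firing above 1 Hz through 100–200 shocks, then repeat in 100 µM meclofenamic acid, judging excitation and suppression independently. If suppression goes, you have evidence that the drug worked, and any excitation left should not be credited to coupling.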